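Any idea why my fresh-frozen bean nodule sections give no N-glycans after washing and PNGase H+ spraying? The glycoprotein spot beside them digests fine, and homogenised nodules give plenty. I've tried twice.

My best bet is the fresh-frozen preparation, which can leave nodule sections with no detectable N-glycans. Your controls show that the enzyme is active and the glycans exist, but neither tests conditions within the section.

Fix intact nodules, fresh or frozen, in 10% formalin for 24 hours, embed in paraffin and cut at 7 µm. Dewax, rehydrate and steam for 30 minutes in 10 mM citraconic buffer at pH 3. Dry without a water rinse, keeping the tissue acidic for H+. Use polylysine-coated slides so sections stay attached. Frozen tissue doesn't fail everywhere, so check one paraffin section against a frozen one first.

The possible causes are:

1. Unfixed glycoproteins wash out or stay inaccessible. Fixing existing sections in 4% formaldehyde for 30 minutes before washing and steaming might help, but is less certain than paraffin.
2. The tissue raises the pH. H+ needs roughly pH 2.5 to 3.5, and a thin spray is easily neutralised. Pre-rinse with dilute formic acid at that pH and dry. Adding a PVP wash may help if browning suggests inhibitory phenolics.
3. Salts, sugars or embedding medium suppress ionisation. Wash with ethanol, Carnoy's solution and then water before the acid step, and avoid OCT.

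To separate these, spot your control glycoprotein on one section and already released glycans on another. If the released glycans vanish, it's suppression. If they show but the glycoprotein doesn't digest, it's pH or inhibition. If both work, it's access or loss.

If paraffin also gives nothing, digest dissected nodule zones with your working homogenate method.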